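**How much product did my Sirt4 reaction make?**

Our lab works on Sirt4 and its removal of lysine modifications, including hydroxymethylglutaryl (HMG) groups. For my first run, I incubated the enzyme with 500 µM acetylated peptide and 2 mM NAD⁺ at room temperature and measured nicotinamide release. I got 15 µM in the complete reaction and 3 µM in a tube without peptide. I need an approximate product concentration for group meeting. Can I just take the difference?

**Best answer:** Yes, you made about 12 µM deacetylated peptide.

That subtraction would mislead you with an HMG peptide, which stimulates Sirt4 to hydrolyze NAD⁺ while the peptide stays modified. In that case, less than half of the nicotinamide may represent product, and a tube without peptide cannot reveal the excess.

Your peptide is acetylated, however, and with that substrate Sirt4 releases about one nicotinamide per lysine deacetylated. The ordinary calculation applies, so report 15 − 3 = 12 µM, or about 2.4% conversion, with no further correction.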